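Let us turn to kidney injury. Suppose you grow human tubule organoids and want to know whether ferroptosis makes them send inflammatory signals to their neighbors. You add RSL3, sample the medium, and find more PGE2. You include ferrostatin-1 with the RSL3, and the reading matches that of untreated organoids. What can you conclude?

You can conclude less than you might hope. Ferrostatin-1 can turn down prostaglandin production in healthy cells, so a normal-looking value may be a rise from a lowered floor. That evidence comes from fibroblasts, so check your organoids by giving some the inhibitor alone. Divide co-treated by inhibitor-only, and divide RSL3 by untreated. You want the first ratio near one and convincingly below the second. Also incubate medium without organoids. Unless the RSL3 sample exceeds that as well, the dying tissue may just have stopped consuming what was already there.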